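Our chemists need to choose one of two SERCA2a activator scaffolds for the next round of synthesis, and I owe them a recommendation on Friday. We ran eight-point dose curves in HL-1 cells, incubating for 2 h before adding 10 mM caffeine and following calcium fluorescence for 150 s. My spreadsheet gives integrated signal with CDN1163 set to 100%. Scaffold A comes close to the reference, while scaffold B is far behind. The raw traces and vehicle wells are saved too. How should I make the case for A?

Rescore the traces before backing A, because the order could reverse. Integrated signal rewards slow calcium clearance as well as a fuller store. After two hours, high doses of CDN1163 can prolong the caffeine decay tenfold or more, whereas other activators raise the peak and still clear within seconds. B may trail simply because it lacks that extra effect.

For each well, subtract baseline from peak to get ΔF, then calculate 100 × ΔF / mean same-plate vehicle ΔF. Also measure how long the signal takes to fall from its peak halfway back to baseline. Plot both against concentration for every analogue. Keep CDN1163 as a check that amplitude rises with dose.

Treat markedly slowed doses as confounded, since even their peaks may be inflated. You could start at double the vehicle half-decay, though that cutoff is unvalidated and should reflect your variability. Compare the scaffolds on maximal amplitude and EC₅₀ at the remaining doses, omitting EC₅₀ where there is no plateau and listing bell-shaped curves separately.

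Recommend the scaffold that raises the peak with near-vehicle decay, subject to confirmation in an NADH-coupled ATPase assay on cardiac microsomes.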